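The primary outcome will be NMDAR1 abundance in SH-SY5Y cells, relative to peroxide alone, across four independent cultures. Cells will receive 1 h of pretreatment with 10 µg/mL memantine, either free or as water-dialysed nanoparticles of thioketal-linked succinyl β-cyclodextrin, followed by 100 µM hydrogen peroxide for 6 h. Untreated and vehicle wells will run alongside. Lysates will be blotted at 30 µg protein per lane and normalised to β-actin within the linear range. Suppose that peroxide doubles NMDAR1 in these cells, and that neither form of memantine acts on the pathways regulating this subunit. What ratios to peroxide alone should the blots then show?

With direct regulation excluded, a treatment could lower NMDAR1 only indirectly, for example by removing peroxide or by changing which cells survive to be blotted.

Peroxide removal deserves an estimate, because thioketals react with oxidants. Memantine at 10 µg/mL is about 50 µM. Assuming a drug loading of roughly 5 to 20%, the carrier would be present at about 40 to 200 µg/mL, supplying tens to perhaps a couple of hundred micromolar thioketal. That is comparable to the 100 µM peroxide, so capacity alone cannot dismiss the concern. The rates, however, are very different. Thioketal cleavage by peroxide is slow, typically needing millimolar or higher concentrations over hours to days. Even a generous rough rate constant of 0.01 per molar per second, with 100 µM linker, would consume only about 2% of the peroxide in six hours. Cells typically clear a peroxide bolus over tens of minutes to an hour or two, so they receive essentially the full stimulus before the carrier can compete.

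Toxicity is the other possibility. About 50 µM memantine exceeds what is needed for channel block, but marked killing over seven hours would generally require hundreds of micromolar. The cyclodextrin would be at roughly 0.1 mM or less, well below the millimolar levels that strip membrane cholesterol, and dialysis removes most residual solvent and small reagents. Moreover, equal protein loading and actin normalisation compensate for modest cell loss. Mimicking suppression would require extensive death with selective loss of NMDAR1, which is unlikely at these doses.

The blots should therefore show ratios of about 1.0 for both free and nanoparticle memantine relative to peroxide alone. Untreated wells and vehicle wells without peroxide should read about 0.5, while any vehicle wells given peroxide should read about 1.0.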